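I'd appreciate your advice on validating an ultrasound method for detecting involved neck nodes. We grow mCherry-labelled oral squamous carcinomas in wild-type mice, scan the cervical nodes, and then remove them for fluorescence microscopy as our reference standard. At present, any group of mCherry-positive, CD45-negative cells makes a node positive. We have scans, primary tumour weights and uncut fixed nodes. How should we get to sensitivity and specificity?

Secure the reference standard first. Your mice can make antibodies to mCherry, so follicular dendritic cells may store it in nodes containing no cancer. These cells form CD45-negative networks that satisfy your definition, and a correct negative scan would then be recorded as a miss.

1. Cryosection throughout each node, and stain for CD21/35 and IgD alongside DAPI and native mCherry.
2. Reject net-like signal lying on CD21/35-bright cells within IgD-outlined follicles. This is the essential correction.
3. Use CD169 and LYVE-1 on adjacent sections to identify macrophages and lymphatics, and reject ingested specks.
4. Without seeing the scans, count intact, nucleated, marker-negative cells filled with mCherry, using confocal stacks near follicles. Apply a preset cutoff.
5. Calculate sensitivity as the fraction of confirmed positive nodes that scanned positive, and specificity as the fraction of negative nodes that scanned negative. Compare nodes from similarly sized primaries, remembering that enlargement alone does not establish metastasis.

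I am extrapolating from tdTomato in one mammary model, so measure the network-associated mCherry separately and see how many calls it would have changed.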